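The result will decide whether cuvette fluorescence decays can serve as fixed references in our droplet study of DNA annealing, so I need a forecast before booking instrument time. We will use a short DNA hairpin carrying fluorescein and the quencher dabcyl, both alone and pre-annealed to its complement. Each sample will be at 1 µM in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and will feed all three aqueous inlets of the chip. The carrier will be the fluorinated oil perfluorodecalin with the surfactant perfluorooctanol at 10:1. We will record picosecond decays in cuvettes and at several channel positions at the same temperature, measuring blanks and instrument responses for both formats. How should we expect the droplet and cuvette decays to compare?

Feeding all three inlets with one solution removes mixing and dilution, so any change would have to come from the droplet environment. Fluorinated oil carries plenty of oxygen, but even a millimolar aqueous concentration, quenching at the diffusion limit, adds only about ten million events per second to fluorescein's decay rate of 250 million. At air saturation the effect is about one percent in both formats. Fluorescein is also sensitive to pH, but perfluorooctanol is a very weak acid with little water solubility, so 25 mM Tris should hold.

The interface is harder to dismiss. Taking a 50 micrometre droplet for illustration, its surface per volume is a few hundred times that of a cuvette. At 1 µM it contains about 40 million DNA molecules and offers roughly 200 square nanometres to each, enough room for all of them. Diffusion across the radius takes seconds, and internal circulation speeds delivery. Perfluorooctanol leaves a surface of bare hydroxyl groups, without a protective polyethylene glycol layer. These estimates show that DNA can reach the surface, but say nothing about whether it stays there or emits differently. That depends on weak competing interactions, and the 150 mM NaCl could shift their balance either way.

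At this point calculation has to give way to what has been found experimentally. In this oil and surfactant, departures from cuvette behaviour tend to arise when salt is low, and raising NaCl to 150 mM removes them. This is an empirical rule with a narrow basis and no established mechanism, but it applies to the labels and buffer we have chosen. Every aqueous stream already carries that concentration, so each droplet has it from the moment it forms. Any remaining surface effect would appear as a difference from the cuvette or a trend downstream.

We expect, with reasonably high confidence, that both samples will reproduce their cuvette decays and remain steady along the channel. We should book the session with the formulation unchanged and take the cuvette decays as fixed references, overlaying the planned droplet traces as routine confirmation.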